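Dear colleague,

How would you tell whether a bacterium's flagella were slightly faulty? Campylobacter researchers watch the cells clump and sink, but in plain broth a partly defective mutant can keep pace with its parent. With a little detergent it lags, perhaps because the cells stick less readily. Forgiving conditions may distinguish only the working from the wholly broken. That brings me to your proposal.

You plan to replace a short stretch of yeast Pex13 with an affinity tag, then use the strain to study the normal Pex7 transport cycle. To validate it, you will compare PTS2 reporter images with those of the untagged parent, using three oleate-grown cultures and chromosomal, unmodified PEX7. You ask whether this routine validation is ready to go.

You would be certifying a whole cycle from one generously supplied test. Where there is more machinery than the job requires, the job gets done despite considerable damage. Your normal Pex7 supply acts like the plain broth, although here we know what to tighten: the cells have roughly ten times the carrier needed for normal-looking import. Your tag could obstruct recycling and still pass, and you would then describe a stalled complex as a normal intermediate.

Please don't treat the replaced stretch as expendable yet. Give both strains a tetracycline-responsive riboswitch upstream of the PEX7 start codon, and try 250 µM tetracycline throughout a 16-hour induction. Blot for comparable, roughly tenfold depletion, relaxing it if the parent stops importing, and repeat your imaging. At native expression, also compare the share of Pex7 in a 20,000g organelle pellet. If the tagged strain falls behind on scarce carrier, or holds extra Pex7 in that pellet, move the tag.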